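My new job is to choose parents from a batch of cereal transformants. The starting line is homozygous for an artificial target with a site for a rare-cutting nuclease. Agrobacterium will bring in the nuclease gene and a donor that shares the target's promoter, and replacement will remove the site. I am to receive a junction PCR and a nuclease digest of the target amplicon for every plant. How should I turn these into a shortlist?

I should sort by the digest first, putting junction-positive plants whose amplicon stays wholly or mostly uncut at the top.

A half-cut plant with a correct junction looks like the heterozygote I want. Yet with this arrangement in barley cut by I-SceI, such plants mostly fail to transmit targeting. Recombined donor integrated elsewhere gives that junction even without nuclease, and other plants simply do not hand it down. The resistant group, around one transformant in ten, holds most of the heritable events. I will expect something similar and check it against several half-cut families.

The scoring needs a starting-line control that cuts to completion. An oversized junction can accompany true targeting, so I can retain those resistant plants if an imperfect join is tolerable.

Some resistant plants fail too. I will self the candidates, search about twelve offspring each for loss of the original allele, and confirm that only donor-derived product remains. Blots and long-range PCR will then cover both ends, since either may be imprecise. My shortlist starts with the resistant plants, and half-cut ones follow.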